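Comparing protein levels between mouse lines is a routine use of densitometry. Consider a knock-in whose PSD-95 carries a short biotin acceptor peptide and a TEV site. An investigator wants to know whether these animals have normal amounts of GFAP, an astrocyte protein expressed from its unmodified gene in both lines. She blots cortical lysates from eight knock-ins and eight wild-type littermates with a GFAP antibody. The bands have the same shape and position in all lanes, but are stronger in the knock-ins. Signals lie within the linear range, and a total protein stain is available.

Quantify the existing blot in the ordinary way. Subtract local background from each GFAP band and divide by the total protein signal for that lane. Then calculate R = mean knock-in signal / mean wild-type signal, with a confidence interval that treats each mouse as one observation. An interval lying wholly above one supports increased GFAP in the knock-in cortex.

More work is needed when the protein being measured carries a tag in only one of the groups. Even a small tag can smear a band and make normal abundance appear reduced. In that situation, both genotypes are run with and without protease, and abundance is judged from the cleaved samples. This would apply if the investigator were measuring PSD-95.

GFAP, however, is the same untagged molecule in both lines. It has no tag to alter its detection, and TEV digestion would add nothing to the comparison. She can report the ratio as relative GFAP abundance and go on to investigate the biological reason for any increase.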